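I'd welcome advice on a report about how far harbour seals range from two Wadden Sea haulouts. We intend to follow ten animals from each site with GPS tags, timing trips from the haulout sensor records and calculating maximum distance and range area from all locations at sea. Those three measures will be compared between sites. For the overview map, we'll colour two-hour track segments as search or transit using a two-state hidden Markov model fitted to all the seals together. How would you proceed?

Calculate your three measures straight from the haulout records and the full set of locations, using the same definitions at both sites. Trip duration is the time from leaving a haulout to the next hauling out. Maximum distance is the farthest position from the departure point. For range area, apply one estimator to every seal.

Then compare sites, allowing for repeated trips by the same animal. A mixed model with site as a fixed effect and a random intercept for seal will serve for duration and distance. Range area gives one value per seal, which you can compare directly.

A pooled model with a single search state does label some slow, winding harbour seal movement as transit. That becomes a problem when the labels are added up into foraging time or used to select foraging locations. In your report they only supply colours, and every location enters the calculations whichever colour it gets.

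Draw the map with the two-state model as planned, and base the site comparison on duration, distance and area.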